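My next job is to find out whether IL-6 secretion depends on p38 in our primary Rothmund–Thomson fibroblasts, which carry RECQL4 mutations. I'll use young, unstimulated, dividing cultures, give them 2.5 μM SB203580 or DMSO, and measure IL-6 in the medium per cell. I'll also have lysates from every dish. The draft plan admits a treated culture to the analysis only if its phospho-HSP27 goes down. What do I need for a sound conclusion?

The admission rule has to change first. In this kind of culture, SB203580 at this dose takes away the activated MK2 band without bringing phospho-HSP27 down. I could end up excluding every properly treated dish. Adding more drug would risk inhibiting JNK or other kinases, and then I couldn't attribute an IL-6 change to p38.

I'll base admission on a total MK2 blot. I'll replace drug and DMSO daily and collect medium and lysate while the cells are still cycling. The control must show a doublet, or I'll call the check inconclusive. Since isoforms can also run as a pair, I'll make sure the upper band grows after anisomycin at 30 μM for 45 minutes and goes away in lysate given phosphatase. A treated dish qualifies when it loses that band and keeps the lower one. If it keeps both, I'll investigate the stock and dosing. Phospho-p38 is no shortcut, as it rises in these cells on treatment.

Next, what if IL-6 doesn't move? I couldn't call it p38-independent from band loss alone. The surviving HSP27 phosphorylation might come from another route, or from pathway activity too slight to yield a visible MK2 band. That hasn't been resolved, and here it would affect my answer.

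To probe it, I'll find a dose of the unrelated inhibitor VX-745, starting at 1 μM, that blocks anisomycin-induced HSP27 phosphorylation in normal cells. Then I'll grow replicate patient cultures for three days in DMSO, SB203580 or both inhibitors and compare phospho-HSP27 over total HSP27.

If SB203580 alone lowers the ratio in our strain, I can use either marker. If only the pair lowers it, that suggests partial inhibition, and I'll repeat the key IL-6 measurements with both drugs. If it persists throughout, an independent route is favored, though complete inhibition is still unproven. In that case I'll state that limit and analyze the dishes that pass on MK2.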